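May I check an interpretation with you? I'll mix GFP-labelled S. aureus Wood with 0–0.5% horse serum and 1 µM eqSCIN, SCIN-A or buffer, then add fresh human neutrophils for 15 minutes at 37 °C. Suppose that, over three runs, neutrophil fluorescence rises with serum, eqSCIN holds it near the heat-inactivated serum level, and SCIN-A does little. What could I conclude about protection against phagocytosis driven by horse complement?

Let's follow a bacterium through the tube. It meets dilute horse serum, picks up antibodies, and within minutes starts collecting C3b and iC3b. At 0.5% serum or less, we expect the classical and lectin routes to initiate most of this. The inhibitor is already present, and at 1 µM it far exceeds the roughly 30 nM of C3, let alone the convertases, so it won't run out. Then a human neutrophil arrives. Can it recognise horse opsonins, and might it respond just to antibody? The rise with serum shows that it recognises them, and the low signal with heated serum, where IgG largely survives, points to complement.

Now we take the neutrophil's view. It is fresh, sees very little foreign serum, and spends only 15 minutes with the inhibitor, so it should remain competent. Could eqSCIN suppress it directly? That would need a strong, rapid effect that the related SCIN-A lacks and that happens to stop at the heat-inactivated level. Inhibition of horse convertases explains the pattern much more simply.

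Finally, our bacterium binds and is engulfed. It glows whether it is inside or attached outside, so some signal may reflect adhesion. At 37 °C, though, opsonised staphylococci are swallowed within minutes, and 15 minutes allows little loss of GFP in the phagosome. Attachment is also the step that opsonisation promotes, so it would not overturn the comparison. We would need to distinguish outside bacteria only to quote an exact internalised fraction.

We can conclude that 1 µM eqSCIN protects S. aureus Wood against most of the phagocytosis driven by horse complement under these conditions, whereas SCIN-A gives little protection. We should state that this was measured as neutrophil-associated fluorescence, using human neutrophils and up to 0.5% horse serum.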